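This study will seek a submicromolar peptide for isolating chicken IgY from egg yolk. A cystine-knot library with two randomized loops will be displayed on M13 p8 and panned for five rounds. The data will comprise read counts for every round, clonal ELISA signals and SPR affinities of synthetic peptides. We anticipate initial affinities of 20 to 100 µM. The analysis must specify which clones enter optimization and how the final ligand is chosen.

Read counts arise from repeated capture and regrowth of phage, whereas ELISA and SPR report only binding strong enough to detect. In knotted-peptide selections on p8, a clone can dominate the counts, fail both assays and nevertheless be a productive parent. The sole precedent involves an unrelated target, so eligibility for IgY will be tested directly.

**Parent selection.** Should confirmed hits approach the goal, they will be matured conventionally. Otherwise, any clone rising by about round two and going on to dominate will be a candidate, even if screen-negative. Equal inputs of candidate and unmodified scaffold phage will be panned once, with and without IgY, and titered unamplified. A candidate will advance only when its recovery depends on IgY and surpasses the scaffold's. Inhibition by a known ligand, if available, will suggest site overlap but will not be required. The best confirmed binder will advance in every case and be handled identically.

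**Position scoring.** Single-position NNK oligos covering every non-cysteine residue will be pooled equally. The library will undergo one solution pan with 200 nM biotinylated IgY and one solid-phase pan with 20 nM. For starting frequency F0 and selected frequency F1, enriched residues will score (F1−F0)/(1−F0) and depleted residues (F1−F0)/F0.

**Diversification on p8.** These scores will guide separate NNK libraries of the untouched loops, plus a 70:10:10:10 library mutating each original loop residue about half the time. One solution round will precede three on solid phase.

**Refinement on p3.** Roughly ten top clones will be displayed monovalently. Each giving more than double the BSA signal in ELISA will seed two libraries, one fully randomizing a secondary loop with residue preferences and one softly randomizing the original loops. One solution round will precede four on solid phase.

**Final choice.** Several descendants per lineage will be synthesized and folded, with most expected to stay micromolar. The peptide with the lowest dissociation constant by SPR will be selected.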